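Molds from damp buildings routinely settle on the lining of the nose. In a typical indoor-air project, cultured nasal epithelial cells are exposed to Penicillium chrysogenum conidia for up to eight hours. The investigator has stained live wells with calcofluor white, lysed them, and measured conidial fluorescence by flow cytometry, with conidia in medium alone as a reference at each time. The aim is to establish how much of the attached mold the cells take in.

Reading low fluorescence as uptake assumes that conidia outside cells stain as brightly as conidia grown without cells. With Aspergillus and airway epithelium, this can fail badly enough that most conidia appear internalized when almost none are. The cells suppress conidial metabolism without engulfment, and arrested germination probably leaves less stainable wall, although that explanation is unproven. Cell-free references miss the effect however carefully they are timed. The evidence is narrow and may not extend to Penicillium, so measure position directly and use it to test the dye.

1. Label all conidia before exposure. Calcofluor is acceptable for locating them, provided this species is clearly visible. Keep serum constant, since it reduces staining.
2. Fix cultures at each time point and outline the membranes with fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. Take confocal z-stacks through the full thickness of the cells. Single planes overcount because conidia lying on top can appear internal.
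4. Inspect orthogonal or three-dimensional views, and classify a conidium as internal only when it lies entirely within the cell boundary.
5. Examine 100–200 cell-associated conidia per well, in three wells from each of three independent experiments.
6. Express uptake as 100 × internal / (internal + surface-bound). Conidia lost in washing are excluded, so this is not a percentage of the inoculum.

Include macrophages as a positive control. Roughly 70% uptake or more within an hour is the expectation for Aspergillus and only a guide here. Test any uptake inhibitor on conidia alone with a metabolic dye such as FUN-1, because it may affect the fungus directly.

The faster flow assay may be adopted if it resolves separate populations and agrees with parallel stacks, including at an early time with negligible uptake. Visibly external conidia in coculture must also stain brightly. Antibody labeling of external conidia requires the same validation.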